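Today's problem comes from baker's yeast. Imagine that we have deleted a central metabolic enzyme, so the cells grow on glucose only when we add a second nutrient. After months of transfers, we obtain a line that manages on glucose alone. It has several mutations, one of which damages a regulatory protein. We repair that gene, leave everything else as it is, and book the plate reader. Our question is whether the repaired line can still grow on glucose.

Before you can measure anything, you need cells. Where will you grow them? You probably want to say glucose plus the second nutrient. But cells can all be growing and still be competing. There are countless ways to break a regulator, and any cell that breaks ours again may use glucose better. Its descendants multiply in the starter, pass through your washes, and grow in the assay. You then conclude, wrongly, that the mutation never mattered.

So take the glucose out of the starter. Keep the supplement, and find a carbon source that reaches the same side of the block by a different route. Try candidates in parallel, and choose the one that supports both lines, preserves the evolved line's phenotype, and gives the least escape on glucose afterward. Do make that comparison. This advice rests on a single bacterial background, its mechanism is inferred, and another sugar might reward the very same mutants. If such mutants are rare, the swap will matter little.

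The rest is careful handling. Check your recovery plates and stock medium, remembering that YPD contains glucose. Streak frozen stocks, keep transfers few, and start about eight cultures from separate verified colonies, since wells from one starter inherit the same mutants. Treat the evolved parent identically. Wash three times in carbon-free medium, inoculate glucose medium at OD600 0.01, and add supplemented wells to prove the cells are alive. Watch for five days or longer, and draw every curve, because a mean conceals escape.

If a repaired culture grows, sequence the entire gene, as the new damage could be anywhere. If the gene is intact, retest isolates and sequence their genomes.

How do you read the plate? Living cells that stay flat while the parent reliably grows argue for necessity. Irregular lags and rates point to suppressors. Uniform growth with no new mutations argues that the allele was dispensable.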